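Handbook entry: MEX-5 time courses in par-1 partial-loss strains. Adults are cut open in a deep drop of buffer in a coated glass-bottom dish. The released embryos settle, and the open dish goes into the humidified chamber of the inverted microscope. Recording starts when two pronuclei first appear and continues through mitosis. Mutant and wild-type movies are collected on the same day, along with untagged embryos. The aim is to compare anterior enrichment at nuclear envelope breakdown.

Use these movies as collected, including those that begin with very young zygotes. An early start becomes a concern when a coverslip presses on a weakly polarizing embryo during polarity establishment, which can make its gradient variable. Embryos lying in an open dish have nothing pressing on them, so their age at transfer gives no reason to exclude them.

1. Apply the usual health and focus criteria in transmitted light, so that gradient strength cannot influence selection.
2. Take the midplane frame at nuclear envelope breakdown. A common landmark matters because shallow gradients can fade during mitosis.
3. Average a broad stripe from pole to pole and express position as a fraction of length, so that embryos of different sizes are comparable.
4. Compute (A − B)/(P − B) from fixed anterior (A) and posterior (P) windows, with B taken from untagged embryos. Uncorrected background would pull the ratio toward one.
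5. Compare genotypes with one value per embryo, since frames from a single movie are not independent.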